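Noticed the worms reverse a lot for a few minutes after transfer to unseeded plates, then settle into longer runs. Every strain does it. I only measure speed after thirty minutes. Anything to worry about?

No, that's normal. Worms just taken off food do a local search, with frequent reversals and omega turns, then switch to longer runs over roughly 10 to 20 minutes. Being picked adds a brief burst of activity too. Seeing it in every strain is what you'd expect, and by thirty minutes the transition should be essentially over, so carry on as you are.

A few habits will keep the speeds comparable:

- Time the thirty minutes from each plate's own transfer, staggering plates so that all strains have been off food equally long.
- Let worms crawl briefly on a spare unseeded plate first, because carried-over bacteria can slow them and prolong the search.
- Put the plate on the stage a few minutes before recording, since a knock or lifting the lid can set off reversals again.

In your methods, describe the measurement as off-food speed thirty minutes after transfer.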